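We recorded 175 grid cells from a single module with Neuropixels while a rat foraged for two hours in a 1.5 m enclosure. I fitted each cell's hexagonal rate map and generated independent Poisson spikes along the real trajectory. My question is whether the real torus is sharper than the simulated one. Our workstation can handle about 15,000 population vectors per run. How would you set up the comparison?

How you pick those vectors can determine the answer. Expect the recording to win if you keep the most active ones, and the simulation to win if you pick randomly. Strong recorded activity probably marks reliable moments in a shared oscillation, whereas strong Poisson activity concentrates chance spikes. Raising the simulated rates won't close that gap.

First, make a third dataset. Find your spike spectra's peaks, typically near 4 and 8 Hz, and add cosines at those frequencies. Rectify the sum, scale its mean to one, and multiply all cells' rates by it before generating spikes. This control should share the recording's preference for active vectors.

Second, restrict all three datasets to movement. From each, take both the top 15,000 vectors by mean activity and a random 15,000.

Third, give all six subsets the same treatment: six principal components, density-based thinning to 1,200 points, and persistent homology through H2.

Fourth, score H1 and H2 individually with Γ = 1 − d(B/u(B), R/u(R)). B is the barcode, d is bottleneck distance, and u is the largest birth or death difference between any two bars of a barcode. Since you are asking about sharpness, build R from each subset's own barcode. Retain its two longest H1 bars and longest H2 bar, cut the rest to their dimension's minimum length, and extend the second H1 bar to equal the first.

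Fifth, require both scores to be high relative to your shuffles. Also subtract the longest H2 bar's birth from the longest H1 bar's death. A clearly positive value supports their coexistence.

Finally, repeat across about 20 simulations and draws, and present all six conditions, including any reversal. Don't declare a torus missing because its unfavorable rule failed. The evidence rests on few animals and idealized models, so let your repeats establish how large the effect is.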